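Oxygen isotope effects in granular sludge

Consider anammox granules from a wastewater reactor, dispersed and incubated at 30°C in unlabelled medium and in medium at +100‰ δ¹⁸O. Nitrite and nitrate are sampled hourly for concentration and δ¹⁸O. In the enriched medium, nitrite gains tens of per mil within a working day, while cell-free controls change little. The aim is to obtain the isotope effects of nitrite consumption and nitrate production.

The contrast with the cell-free controls points to rapid, biologically driven oxygen exchange between nitrite and water. If a model describes this imperfectly, enrichment amplifies the error and the fitted isotope effects can shift by several per mil. A joint fit to two waters conceals the shift.

True isotope effects do not depend on water δ¹⁸O, which provides a test.

1. Divide each sludge batch among unlabelled, +25, +55 and +110‰ waters, in triplicate.
2. Include exchange in the mass balance as k(δwater + εeq − δnitrite), with εeq fixed near 12‰ and k equal to the measured abiotic rate plus a fitted biological rate.
3. Describe new nitrate as ⅔δnitrite + ⅓δwater − E, where E = ⅔εoxidation + ⅓εwater and εwater concerns water oxygen incorporation.
4. Fit bottles individually and plot all parameters against water δ¹⁸O. Include E, which can be precise yet biased. Pool only in the absence of trends.
5. If estimates drift, refit at several fixed, shared values of k, and report whatever drift survives as model uncertainty.

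Evidence for this behaviour is limited and its cause unconfirmed, so let the plots decide for each sludge.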